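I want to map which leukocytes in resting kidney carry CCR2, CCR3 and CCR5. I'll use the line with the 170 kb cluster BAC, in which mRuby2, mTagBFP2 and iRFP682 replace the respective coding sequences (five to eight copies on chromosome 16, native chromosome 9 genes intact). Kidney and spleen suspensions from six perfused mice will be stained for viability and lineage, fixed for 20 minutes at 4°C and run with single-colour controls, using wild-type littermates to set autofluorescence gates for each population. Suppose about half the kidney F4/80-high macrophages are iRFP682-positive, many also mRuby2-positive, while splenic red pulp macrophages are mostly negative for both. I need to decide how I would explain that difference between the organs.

iRFP682 reports Ccr5 transcription and mRuby2 reports Ccr2. Could the organ difference be optical? Both macrophage populations are autofluorescent, but wild-type gates for each population account for that in the kidney. The high background in red pulp could hide dim expression, so negative there means low or undetectable. Copy number, insertion site and fixation are shared between organs, and the native genes are intact, so receptor-dependent trafficking should be normal.

The pattern also makes biological sense. Red pulp macrophages are largely self-maintaining cells specialized for clearing erythrocytes and recycling iron. Kidney F4/80-high cells are interstitial sentinels with a different local programme and some monocyte input in adults. Their mRuby2 could reflect ongoing Ccr2 transcription or protein retained from a monocyte stage, so it doesn't establish origin on its own.

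I would explain the difference as tissue-specific macrophage specialization. About half of resting kidney F4/80-high macrophages express the Ccr5 reporter, many together with the Ccr2 reporter, whereas red pulp macrophages express little of either.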